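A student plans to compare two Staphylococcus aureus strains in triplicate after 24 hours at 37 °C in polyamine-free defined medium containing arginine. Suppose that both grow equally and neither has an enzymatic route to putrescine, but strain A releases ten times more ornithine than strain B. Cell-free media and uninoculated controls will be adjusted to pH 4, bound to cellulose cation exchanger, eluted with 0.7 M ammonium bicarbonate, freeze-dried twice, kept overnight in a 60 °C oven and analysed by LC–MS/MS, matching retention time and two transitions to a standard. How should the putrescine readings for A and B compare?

Ornithine is cationic at pH 4, so it can accompany polyamines into the oven, and losing carbon dioxide would turn it into authentic putrescine. However, uncatalysed amino acid decarboxylation is extremely slow at 60 °C. Appreciable conversion needs much stronger heating or reactive carbonyl compounds, and the exchange step removes most of the medium's sugar. Freeze-drying and ammonium bicarbonate do not supply those conditions, so even ten times more ornithine should yield negligible putrescine. Ornithine itself is distinguished by its mass and retention time.

A and B should therefore give indistinguishable putrescine readings, both at the level of the uninoculated controls or below detection.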